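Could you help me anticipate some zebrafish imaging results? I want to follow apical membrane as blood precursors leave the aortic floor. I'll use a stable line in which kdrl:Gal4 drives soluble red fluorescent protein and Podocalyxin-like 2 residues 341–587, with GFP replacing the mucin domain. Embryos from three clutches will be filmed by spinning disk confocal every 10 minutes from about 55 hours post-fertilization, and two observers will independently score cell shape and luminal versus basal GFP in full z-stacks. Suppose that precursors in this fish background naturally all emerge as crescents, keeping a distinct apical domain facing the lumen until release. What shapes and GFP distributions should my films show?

Your construct keeps the transmembrane segment and cytoplasmic tail of Podocalyxin-like 2, so it should be delivered preferentially to apical membrane, while the soluble red protein fills the cell and shows its shape independently.

Could the reporter itself reshape the cells? Overexpressed podocalyxin-family proteins can expand apical surfaces, but that depends largely on the bulky, charged mucin domain, which you have replaced. With a stable line and endogenous protein still present, there is little reason to expect it to create a different mode of emergence. Emergence takes hours, so 10-minute intervals will sample it well, and full stacks will stop an obliquely viewed crescent from being scored as round.

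Your films should therefore show precursors in all three clutches bending into crescents, with the concave face toward the lumen and the body bulging into the subaortic space. GFP should be enriched on that concave luminal membrane, with little basally and perhaps some in internal vesicles. As the rim constricts, the green lining should narrow into a pocket, remaining distinctly apical until the cell is released.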